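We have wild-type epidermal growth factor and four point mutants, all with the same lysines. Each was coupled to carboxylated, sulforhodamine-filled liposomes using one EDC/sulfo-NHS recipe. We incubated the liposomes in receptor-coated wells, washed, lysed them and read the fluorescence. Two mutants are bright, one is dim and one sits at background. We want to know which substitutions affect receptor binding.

A well lights up when protein holds liposomes through the washes. That depends on both affinity and the number of usable molecules:

usable molecules per liposome = molecules offered per liposome × fraction coupled × fraction active and exposed.

A shared recipe fixes only the first factor. Substitutions probably change the others by altering nearby lysine reactivity or the protein's approach to the charged membrane, although this mechanism is unproven. Even with unchanged lysines, a good binder can therefore read zero.

It follows that attachment must depend as little as possible on the mutated surface. Give all five proteins the same Avi-tag, away from the binding face. Biotinylate with BirA, remove free biotin and confirm near-complete labeling by neutravidin gel shift. Load them onto portions of one neutravidin-liposome batch, titrating from about 1–4 nM protein at 1 µM lipid. Compare at equal molar loading no higher than the signal peak, alongside blocker-only wells.

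The resulting signals reflect avidity. Until you have them, say only that the dark mutant's conjugate did not bind detectably.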